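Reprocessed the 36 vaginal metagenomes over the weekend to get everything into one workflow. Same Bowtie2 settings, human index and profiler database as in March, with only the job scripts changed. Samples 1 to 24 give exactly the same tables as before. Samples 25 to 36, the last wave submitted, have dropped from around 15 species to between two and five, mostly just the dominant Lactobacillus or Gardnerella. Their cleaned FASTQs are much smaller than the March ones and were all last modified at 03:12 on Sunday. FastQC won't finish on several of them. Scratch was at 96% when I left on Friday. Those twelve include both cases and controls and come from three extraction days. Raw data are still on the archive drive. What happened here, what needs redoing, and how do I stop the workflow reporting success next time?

Scratch almost certainly filled at 03:12, truncating the last wave's FASTQs, and the profiler found only dominant species in what remained. A scheduler kill is the alternative, so check the logs for space, quota or time limit errors.

Free up space, delete all outputs for samples 25 to 36, and rerun them from the archive in smaller batches. Confirm that read counts and tables match March. Samples 1 to 24 can stay.

Put set -euo pipefail in every script and make downstream jobs depend on success (afterok in Slurm). Write to temporary names, renaming only once gzip -t passes and mate counts match. Add a free space check before each wave, then feed in a deliberately truncated FASTQ to prove the workflow now fails.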